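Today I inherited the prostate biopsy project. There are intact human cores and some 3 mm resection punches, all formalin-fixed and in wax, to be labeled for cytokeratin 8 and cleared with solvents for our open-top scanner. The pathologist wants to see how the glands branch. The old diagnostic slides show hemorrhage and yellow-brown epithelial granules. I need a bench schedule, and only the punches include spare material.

Those granules sit in the very cells I am labeling, and peroxide alone may leave them shining. I will need copper. My instinct is to save it for the end, as I do with sections, so that it cannot wear off. But its effect survives weeks of processing, whereas late copper in cleared tissue suppresses the staining itself, perhaps for good. It has to come before the antibodies.

Everything will rock at room temperature except where I have noted otherwise.

First I will remove the wax, rehydrate, and run a tetrahydrofuran (THF) dehydration series, since alcohols can leave big pieces cloudy. The tissue spends a night in 2:1 dichloromethane:THF in the hood and is rehydrated. Next come 20 dark hours at 4°C in 28% hydrogen peroxide with 4% THF, and two PBS washes of an hour apiece.

Then comes the copper sulfate, at 10 mM in 50 mM ammonium acetate, pH 5, for three hours under foil. I will wash it out with two hour-long changes of PBS and a third overnight.

Should the antibody prove weak in a pilot, I will add three hours of 10–30% formic acid and a wash. Heated citrate or Tris-EDTA could ruin the cores.

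Permeabilization, blocking and labeling happen at 37°C, and I will reserve four weeks. To avoid dark centers, I will build up to 1:200 over two weeks with four 1:800 doses at half-week intervals. Last come washing, THF dehydration, dichloromethane and dibenzyl ether.

Other labs have had uneven results, and the evidence on timing is thin. The spare punches therefore go first, with or without copper and with or without primary. Using one scanner configuration, I will log background and background-subtracted gland signal at the outside and middle. I want dimmer pigment with undiminished glands before I touch a core.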